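Cloning amplified transcripts is meant to reveal which sequence a plant gene expresses. Yet changing one primer can reverse the majority clone, probably because transcripts from duplicated first exons have leaders that amplify unequally. A sequence's scarcity among copies, however repeatable, need not reflect its scarcity in the tissue.

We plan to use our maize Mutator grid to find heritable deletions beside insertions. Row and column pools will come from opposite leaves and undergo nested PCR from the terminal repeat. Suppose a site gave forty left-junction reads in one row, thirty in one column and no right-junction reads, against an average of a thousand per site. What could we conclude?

Reading a deletion here would infer absence from one amplification of competing sequences, where inefficient templates can disappear. The right junction may resemble the disfavoured transcript. About a quarter of sites can be one-ended, probably because repeat variants and flanks affect recovery, so we would greatly overcall deletions. Low counts do not establish somatic origin either.

Recovery is reproducible for each insertion, and agreement between independent leaves supports a germinal insertion from either end alone.

1. Normalise pool totals and confirm that only this row and column exceed background.
2. Call a probable germinal insertion, regardless of abundance.
3. Confirm inheritance in progeny, and sequence the right side with locus-specific primers before claiming a deletion.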